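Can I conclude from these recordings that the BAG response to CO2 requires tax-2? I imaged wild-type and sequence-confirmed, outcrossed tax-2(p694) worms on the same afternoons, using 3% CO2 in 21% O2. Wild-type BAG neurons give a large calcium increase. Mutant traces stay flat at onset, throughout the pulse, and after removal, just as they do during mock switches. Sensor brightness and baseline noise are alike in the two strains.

Yes, that is the reasonable reading. A promoter allele such as p694 causes trouble when part of a response survives, as it does in AFD. You then need a null before calling the remainder independent of TAX-2. Your BAG traces are flat at every stage, with enough signal to reveal a normal response, so there is no remainder to explain. Calculate each animal's fractional change from baseline, compare genotypes as usual, and report that p694 abolishes the detectable BAG response. You do not need to add a null for that conclusion.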